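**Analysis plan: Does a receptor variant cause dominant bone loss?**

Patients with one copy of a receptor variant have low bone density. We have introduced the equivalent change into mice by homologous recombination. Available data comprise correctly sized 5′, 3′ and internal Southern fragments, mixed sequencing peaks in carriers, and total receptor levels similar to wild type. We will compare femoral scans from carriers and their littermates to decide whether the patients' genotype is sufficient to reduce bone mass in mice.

An immediate comparison could wrongly dismiss the variant, or blame it for another gene's effect. If targeting produced a tandem duplication larger than the probed fragments, carriers could have two normal copies and one mutant copy, unlike the patients. Our existing data cannot exclude this, because the untargeted chromosome already contributes normal bands and bases, and total protein can appear unchanged. The frequency of such events is uncertain, so we will test this line directly.

**Stage 1: Establish the genotype before interpreting scans.**

We will run digital PCR on sequence present in both alleles and compute copy number as 2 × (target/reference in carriers) ÷ (target/reference in wild-type littermates). Two copies with equal normal and mutant dosage will support replacement. Three copies with twice as much normal as mutant will indicate retention. Sanger peak heights will not count as dosage evidence.

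We will also breed homozygotes, or place the allele opposite a distinguishable null, and look for complete loss of the normal band. An apparent shortage of homozygotes will prompt dosage testing before any inference of lethality.

**Stage 2: Characterise the allele if either test is abnormal.**

We will sequence a homozygous genome where possible. Doubled coverage with about half the reads mutant will indicate duplication, and coverage edges and junction reads will define its span and orientation. A pulsed-field Southern blot, using a rare site exclusive to the engineered copy, will distinguish the predicted positions of the mutation.

In homozygous or knock-in/null bone, we will sequence cDNA and quantify each receptor form by targeted mass spectrometry against labelled normal and mutant peptides, since RNA proportions may differ from protein proportions. All other duplicated genes, intronic ones included, will be treated as possible confounders.

**Stage 3: Compare bone mass.**

We will estimate the genotype effect, accounting for sex, age and litter. We will interpret it as modelling the patients' genotype only if Stage 1 supports replacement.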